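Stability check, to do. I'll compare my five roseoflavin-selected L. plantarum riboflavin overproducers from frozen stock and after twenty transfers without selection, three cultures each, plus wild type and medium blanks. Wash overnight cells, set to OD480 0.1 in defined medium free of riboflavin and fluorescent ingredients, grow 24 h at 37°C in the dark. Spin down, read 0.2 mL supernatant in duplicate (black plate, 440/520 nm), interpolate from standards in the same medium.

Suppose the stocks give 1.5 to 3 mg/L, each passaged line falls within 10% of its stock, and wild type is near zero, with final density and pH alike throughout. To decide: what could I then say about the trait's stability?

I start with what the reader detects, which is anything in the supernatant that absorbs at 440 nm and emits at 520 nm. The medium contributes essentially nothing, washing removes carried-over flavin, and the near-zero wild type argues against ordinary metabolites or cell leakage. FMN could contribute, so the values are strictly riboflavin equivalents, but that would still represent flavin overproduction. If a line had lost the trait, I would expect its signal to fall towards wild type.

Could something hide such a fall? Similar density and pH remove the obvious differences in biomass and fluorescence yield, and darkness protects the riboflavin. At 3 mg/L, or about 8 µM, I estimate an absorbance of roughly 0.06 through the well. That is far too little self-absorption to flatten the response, and standards spanning the samples would account for it.

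I also wonder whether revertants could be living among the producers on shared riboflavin. A few could, but at equal total density, output should fall roughly in proportion to their share. Agreement within 10% leaves room for a minority of about that size. A takeover concealed by reselection during the assay is unlikely, since wild type grows equally well in this medium and overproducers have no evident advantage.

I could therefore say that riboflavin overproduction was stable in all five lines over twenty transfers without roseoflavin, with output remaining within 10% of the corresponding stocks, which gave 1.5 to 3 mg/L. I would state the passage medium and dilution, since twenty transfers at 1:100, for example, represent roughly 130 generations. The claim is one of phenotypic stability of the populations under those conditions, and this design supports it.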